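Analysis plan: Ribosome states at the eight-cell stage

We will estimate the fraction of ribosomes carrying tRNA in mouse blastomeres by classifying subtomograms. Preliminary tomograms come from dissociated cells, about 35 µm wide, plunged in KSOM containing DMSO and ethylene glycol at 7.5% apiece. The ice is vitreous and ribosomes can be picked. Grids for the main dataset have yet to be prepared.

Classifying straight away could merge occupied and empty ribosomes and misstate their proportions. Our preliminary cells received roughly triple the cryoprotectant they require. That lowers contrast and impairs alignment without producing any ice defect, so we will fix the preparation first.

1. We will test final concentrations of 1.75%, 2.33% and 3.5% per agent, each applied for 3 minutes after 3 minutes at 1.75%. Cells will lie well apart on the grid.
2. The main collection will use the lowest dose giving consistently vitreous lamellae. We expect this to be 2.33%, since 1.75% is ordinarily too little.
3. We will compare old and new data at matched thickness and defocus. Fitting 1/d² against ln N, for resolution d and particle count N, gives a slope of 2/B. A smaller B will indicate improvement, whose size from cryoprotectant alone remains unknown.
4. We will check that reaggregated cells reach the blastocyst stage and that our consensus average agrees with an intact-cell map.
5. We will then classify the new particles and report tRNA occupancy, including the unassigned fraction.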